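A chemist would naturally assume that a fair contest between photocatalysts requires one solvent. Yet the half-DMSO mixture that dissolves a greasy iridium catalyst shortens the life of deazaflavin, which attacks DMSO when lit. Deazaflavin shows its real speed in watery buffer. Equal conditions need not give competitors an equal chance to perform.

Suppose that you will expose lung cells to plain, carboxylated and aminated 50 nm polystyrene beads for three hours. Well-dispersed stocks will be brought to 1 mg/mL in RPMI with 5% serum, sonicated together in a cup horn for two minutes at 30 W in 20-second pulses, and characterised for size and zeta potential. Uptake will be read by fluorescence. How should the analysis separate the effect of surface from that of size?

The analysis inherits a preparation step common to three different materials, and any material that it damages will carry that damage into the results.

- The bead types correspond to the catalysts.
- Sonication corresponds to the solvent.
- Aggregation corresponds to decomposition, though only in its consequences, since the beads' mechanism is unknown.

If just one type clumps, size and surface change together, and regression cannot reliably untangle them. A low zeta potential might even persuade you that the clumping was unavoidable.

In fact, sonication itself aggregates aminated beads under these conditions, while plain and carboxylated beads stay dispersed. Vortexed aminated beads are mostly single to begin with, even at about −5 mV. Separate the effects at the bench, therefore. Size a vortexed and a sonicated aliquot of each type immediately, and select the mildest method giving one main peak with a polydispersity index around 0.2 or lower. Confirm mostly single beads by electron microscopy, and analyse uptake from freshly made, matched dispersions, even if matching them takes different treatments.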